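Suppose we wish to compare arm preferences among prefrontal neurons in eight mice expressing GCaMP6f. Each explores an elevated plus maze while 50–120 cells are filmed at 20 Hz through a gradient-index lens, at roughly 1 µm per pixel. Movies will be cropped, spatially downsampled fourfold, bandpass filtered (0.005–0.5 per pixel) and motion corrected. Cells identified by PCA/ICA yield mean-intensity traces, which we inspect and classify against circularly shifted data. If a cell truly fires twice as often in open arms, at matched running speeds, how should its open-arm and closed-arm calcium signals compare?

This kind of processing was developed for one-photon miniature microscope movies of rodent brain. It relies on cell bodies spanning several pixels, background varying more broadly than cells, and activity being sparse and independent enough for ICA to separate neighbours. Prefrontal GCaMP6f recordings with 50–120 cells per field generally have these properties.

The first concern is whether downsampling and filtering distort the traces. Fourfold downsampling gives pixels of about 4 µm, so a 12–20 µm soma still spans three to five pixels. Pixels would have to approach the size of a soma before merging became serious. The filter passes spatial periods from roughly 8 to 800 µm, comfortably including cell bodies. Both operations are spatial, linear and identical in every frame, so they scale a cell's transients equally in either arm and cannot reverse its preference.

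A second concern is that mean-intensity traces retain some neuropil and neighbouring signal. To erase a twofold difference, this contamination would need an opposing arm preference as large as the cell's own. That is unlikely for a well-isolated cell with clear transients, although modest dilution is plausible.

Finally, GCaMP6f is not a linear spike counter. It underreports isolated spikes and emphasizes bursts, and its decay carries a little signal across arm boundaries. These effects alter the size of the contrast, but would hardly ever change its direction unless firing patterns differed sharply between arms.

The cell should therefore show a clearly larger calcium signal in the open arms, with more frequent or larger transients. Activity above a quiet baseline should be roughly double, though not exactly so, while raw fluorescence will differ much less because it includes resting signal and background. Given adequate time in the open arms, the cell should be classified as open-preferring, and the planned processing can stand.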